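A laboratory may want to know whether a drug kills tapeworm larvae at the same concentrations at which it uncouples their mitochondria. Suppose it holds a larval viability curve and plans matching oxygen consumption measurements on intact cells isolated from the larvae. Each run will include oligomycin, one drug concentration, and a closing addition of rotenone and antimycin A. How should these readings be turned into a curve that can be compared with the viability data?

Most investigators would subtract the closing rate and plot the remainder against dose. This works only if the inhibitors stop respiration. In intact larval tapeworm cells they can leave consumption unchanged despite active mitochondria, so the curve could falsely suggest killing without uncoupling. The effect is unexplained and rests on sparse evidence from one *Echinococcus multilocularis* strain.

Retain the inhibitors, but verify them first. Expose FCCP-stimulated cells to vehicle and to standard and tenfold doses for an hour, with cell-free wells and mammalian cells receiving the same stocks. Failure in both cell types calls for fresh stocks and an injection check. A fall to a plateau that FCCP cannot raise justifies subtraction under those conditions.

Where only the mammalian cells respond, plot (rate after drug − rate before drug) / rate before drug alongside vehicle, ensuring that the denominator clearly exceeds cell-free background. This describes stimulation without giving absolute mitochondrial respiration. Measure membrane potential with TMRE across the same doses. Then compare the lethal range with the range in which consumption rises and fluorescence falls.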